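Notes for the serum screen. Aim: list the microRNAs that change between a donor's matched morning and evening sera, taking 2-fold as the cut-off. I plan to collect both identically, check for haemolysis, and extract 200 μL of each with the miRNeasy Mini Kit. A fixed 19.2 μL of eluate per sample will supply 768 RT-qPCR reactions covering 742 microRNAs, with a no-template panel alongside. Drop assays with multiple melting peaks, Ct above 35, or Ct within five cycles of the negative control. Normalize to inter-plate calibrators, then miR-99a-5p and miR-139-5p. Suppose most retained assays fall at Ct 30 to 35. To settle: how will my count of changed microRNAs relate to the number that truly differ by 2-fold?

I start with where a 2-fold cut-off works comfortably: cellular RNA, with hundreds or thousands of templates per well and repeat measurements agreeing within a few tenths of a cycle. Does this serum provide that? Dividing 19.2 μL among 768 reactions gives 0.025 μL of eluate each, equivalent to roughly 0.1 to 0.2 μL of serum. At Ct 30 to 35, I would expect roughly a hundred copies down to a handful.

With five copies, sampling alone gives about 45% variation, before extraction and reverse transcription add theirs. If each measurement has a rough standard deviation of 0.5 to 0.8 cycles, the morning-evening difference has one of 0.7 to 1.1. A 2-fold change is only one cycle, so about 15 to 35% of unchanged assays would cross it. Among 150 retained assays, that means roughly 20 to 55 false calls.

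Do the controls rescue this? The filters remove nonspecific products and background, but leave sampling noise. Calibrators correct plate offsets. The two reference microRNAs contribute their own error, which shifts every ratio together and can add further calls.

I therefore expect your count to exceed the true number, probably severalfold if few microRNAs really change, with false calls concentrated near Ct 35. Some real changes near 2-fold will also be missed. I would first put two aliquots of one serum through separate extractions and panels, use their disagreement to set Ct-dependent thresholds, and confirm candidates in replicate extractions with more template per reaction.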